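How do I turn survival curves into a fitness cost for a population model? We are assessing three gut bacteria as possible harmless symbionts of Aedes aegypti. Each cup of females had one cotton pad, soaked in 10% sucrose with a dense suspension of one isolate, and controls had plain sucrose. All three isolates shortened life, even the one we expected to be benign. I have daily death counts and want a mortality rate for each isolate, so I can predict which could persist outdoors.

Hold off on fitting those rates. Outdoor mosquitoes can find water, whereas yours could drink only bacterial suspension, so their deaths may reflect water restriction as well as infection. Subtracting control mortality won't help, because plain sucrose doubles as clean water.

A shared correction won't work either. Water may add a few days to median survival with a harmful strain but well over a week with a mild one, possibly erasing its apparent cost. Evidence for those sizes is narrow, so measure your own:

1. Rerun every treatment, controls included, with a separate sterile water pad, changed daily and placed beyond wicking distance. Offer no clean sugar beside the bacteria.
2. Keep matched cups without water from the same cohort.
3. Plate about six guts per group from spare cups at 24 to 48 hours, and again later, since water may reduce exposure.
4. Subtract each treatment's median survival without water from its median with water, and test the strain-by-water interaction, accounting for cup and cohort.

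Once infection is confirmed, base your model on the watered cups and treat the others as a separate scenario.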